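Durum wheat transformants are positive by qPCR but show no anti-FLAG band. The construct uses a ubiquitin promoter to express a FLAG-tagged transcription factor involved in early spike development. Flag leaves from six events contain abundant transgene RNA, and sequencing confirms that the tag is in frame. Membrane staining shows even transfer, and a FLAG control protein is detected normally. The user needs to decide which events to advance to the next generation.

Keep the events and repeat the blot on the tissue where the native gene is most strongly expressed. For an early spike regulator, expression data will probably point to developing shoot apices. Sow enough transgene-positive siblings to dissect some and save others for seed. First run apices and leaves side by side, each with its nontransgenic match, and then compare all events at a single stage in the tissue that gives a specific band.

The likely cause is that leaf cells make the factor and promptly degrade it, whereas it can persist at its normal site of action. Adding inhibitors during grinding comes too late to reverse that loss.

To investigate, isolate leaf protoplasts from a stable event and divide them between 50 µM MG132 and a DMSO control. Lyse portions immediately and after two and four hours. An MG132-dependent band suggests removal by the proteasome.

This pattern is not established for every factor, so let the initial tissue comparison decide. Confirm activity separately against an untagged construct or by mutant rescue.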